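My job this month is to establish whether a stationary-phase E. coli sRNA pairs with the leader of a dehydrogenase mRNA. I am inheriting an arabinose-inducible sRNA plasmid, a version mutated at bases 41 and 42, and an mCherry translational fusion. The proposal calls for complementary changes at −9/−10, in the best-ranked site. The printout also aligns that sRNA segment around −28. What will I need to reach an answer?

That alignment around −28 catches my eye, because my mutation would spoil both matches and the proposed reporter repairs just one. I know that one OxyS mutant, overexpressed from a plasmid, needs two repairs in nusG reporters. With either alone, specificity fails to switch and wild-type keeps some effect, presumably because both sites bind. I can't assume the same of my sRNA, so I'll begin with −9/−10 and stop if it switches cleanly.

If it doesn't, I'll blot for the mutant RNA and redesign it if it is missing. If it is present, I'll check the leader for further matches and identify the bases near −28 that face positions 41 and 42. Then I'll compensate those alone and together with −9/−10.

That makes four fusions, each tested with empty vector and both sRNAs. I'll normalize each to its own empty-vector fluorescence, since the edits may change basal translation.

No switch would send me to folding, indirect effects and a different compensatory pair. If any edited fusion responds only to the mutant while the original responds only to wild-type, I'll write up the pairing as direct.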